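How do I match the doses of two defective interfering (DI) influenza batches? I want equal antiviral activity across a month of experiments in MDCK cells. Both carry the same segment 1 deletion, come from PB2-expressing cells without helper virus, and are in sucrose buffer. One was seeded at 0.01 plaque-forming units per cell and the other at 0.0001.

Best answer: Any convenient count will be standing in for activity, so ask what it leaves out. A signal that survives the loss of a necessary component exaggerates how much is working. In nerve terminals, two fusion proteins still give a fluorescent proximity signal after their third partner is cut and release has stopped, probably because they still pair.

Plaque and hemagglutination titers can likewise survive loss of the DI segment, because your cells supply its missing protein. Matching on either risks underdosing with the second batch.

Seeding that low can leave titers normal, with much less DI RNA and over tenfold weaker suppression, probably through the spread of particles lacking the segment. Match on measured interference. Run dilutions of both batches in ordinary MDCK cells against a challenge multiplicity of 0.01, and count released plaques on ordinary cells. Back this up with replicated RT-qPCR for the deletion junction, divided by the mean of segments 5 and 8.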